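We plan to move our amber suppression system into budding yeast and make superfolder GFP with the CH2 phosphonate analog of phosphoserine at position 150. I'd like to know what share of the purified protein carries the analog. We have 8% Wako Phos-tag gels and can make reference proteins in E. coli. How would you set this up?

Most people would run the gel until serine and phosphoserine part, expecting the analog between them. But this analog GFP, made in E. coli or HEK293 cells, runs far above both while they still co-migrate. Yeast goes beyond those hosts, so check your sample against serine, phosphoserine and analog standards from E. coli. Start at 25 mA for 100–120 minutes, stopping with the analog standard clear and the other two together. Confirm the residue by tandem mass spectrometry, score the matching high band, and report upper / (upper + lower).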